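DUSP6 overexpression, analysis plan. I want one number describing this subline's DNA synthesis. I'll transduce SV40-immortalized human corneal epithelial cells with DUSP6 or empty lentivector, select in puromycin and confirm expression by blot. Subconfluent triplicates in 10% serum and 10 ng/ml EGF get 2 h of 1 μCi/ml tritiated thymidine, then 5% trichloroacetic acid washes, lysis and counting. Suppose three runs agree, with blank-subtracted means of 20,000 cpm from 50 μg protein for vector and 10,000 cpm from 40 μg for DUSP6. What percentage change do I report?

SV40 large T antigen disables Rb and p53, so these cells may respond to extra DUSP6 differently from primary corneal epithelium. That would matter if I were estimating the effect in normal cornea. My number describes this subline, however, and the vector control shares its immortalized background, so the comparison stands.

The DUSP6 wells contain 20% less protein, which means the 50% fall in raw counts partly reflects less cell material. I'll therefore normalize to protein. Vector gives 20,000 cpm divided by 50 μg, or 400 cpm/μg. DUSP6 gives 10,000 cpm divided by 40 μg, or 250 cpm/μg. The change is (250 − 400)/400, or −37.5%.

I'll report that DUSP6 overexpression reduced thymidine incorporation per microgram of protein by 37.5% relative to empty vector in these cells, measured over 2 h in serum plus EGF, with the spread calculated across the three independent runs.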